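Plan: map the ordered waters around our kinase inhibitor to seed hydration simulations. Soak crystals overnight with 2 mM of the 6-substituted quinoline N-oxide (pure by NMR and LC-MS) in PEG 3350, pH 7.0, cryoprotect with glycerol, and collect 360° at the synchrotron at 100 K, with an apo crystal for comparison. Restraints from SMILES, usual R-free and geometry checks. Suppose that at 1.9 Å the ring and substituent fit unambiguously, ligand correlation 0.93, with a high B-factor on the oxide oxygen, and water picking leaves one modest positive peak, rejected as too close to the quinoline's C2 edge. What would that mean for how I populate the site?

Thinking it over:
Before discarding that peak, I should consider it together with the weak oxygen. Motion explains the high B-factor poorly, because the oxygen is held about 1.3 Å from the nitrogen of a rigid, well-placed ring. Reduced occupancy fits better. A correlation of 0.93 doesn't exclude that, since half an oxygen is four electrons in a ligand with around a hundred.

X-ray reduction could cleave the N–O bond over 360°, but wouldn't readily put new density beside C2. Noise or a partial water from unliganded sites could, and the apo map will show whether a water normally sits there. Still, a clear ring suggests few empty sites, and I'd need two separate causes for neighbouring anomalies.

One reaction would account for both. Quinoline N-oxides rearrange under near-ultraviolet light, particularly in water, to 2-quinolones, moving the oxygen from nitrogen to C2 while leaving the ring and 6-substituent in place. My overnight soak has no stated light protection. The purity data describe the starting material, and the product has the same mass. Just 1% conversion gives 20 µM lactam, whose adjacent NH and carbonyl suit a kinase hinge, so tighter binding could enrich it in a small crystal. Its oxygen would lie in the ring plane about 1.25 Å from C2, whereas a water should be over 3 Å away. The picker would reject exactly such an atom.

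I think partial conversion is the likeliest reading, though one modest peak at 1.9 Å can't prove it. It matters because an acceptor becomes a donor at N1, which would reorganise the waters I'm trying to map. I'll put no water in that peak and hold off seeding from this structure. First I'll check the peak's position in an omit map, refining both isomers if it is at bonding distance. Then I'll repeat the soak with fresh compound, shielded from light through mounting, and take my waters from that crystal once the oxygen refines normally and the peak is gone.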